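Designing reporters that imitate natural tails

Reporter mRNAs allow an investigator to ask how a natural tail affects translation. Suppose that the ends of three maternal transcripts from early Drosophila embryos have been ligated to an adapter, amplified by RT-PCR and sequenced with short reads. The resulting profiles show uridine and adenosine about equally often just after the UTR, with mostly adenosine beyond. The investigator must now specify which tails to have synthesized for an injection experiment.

Copying the profile directly risks building a reporter that represents few molecules in the embryo. Amplicon sequencing of ligated RNA can display strong junction uridine where other techniques show little or no enrichment. Greater depth only measures the same library more precisely. The design must therefore rest on features that survive a change of preparation.

Begin by identifying what the library could capture. A reverse transcription primer with several terminal thymidines favors molecules ending in adenosine, so a scarcity of U-ended tails is uninformative. Next, merge read pairs and delimit each tail by the adapter and the UTR end, verified against genomic sequence. For each position i, calculate:

U fraction at i = tails with U at i / tails at least i bases long.

The decisive step is to repeat this measurement on the same transcripts, in embryos of the same age, without adapter-anchored, gene-specific PCR. Ribodepleted RNA-seq is economical, as a few dozen junction-spanning reads distinguish a fraction near one half from one of a few percent. Direct RNA sequencing offers an unamplified view, although homopolymer miscalls can appear as scattered uridines. Sanger clones test only sequencing and read processing, since they inherit the earlier steps.

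List the counts from each method for each transcript, and compare the occurrence, abundance and location of non-A bases in turn. If junction uridine is reproduced, choose designs from individual reads in which uridine is followed by adenosine, and pair each with a pure poly(A) control of equal length. If it is unconfirmed, report it as an amplicon feature that may be technical, and do not present a uridine-first reporter as the typical natural form.

Choose tail length with the help of a gel. Sequencing generally underestimates length, although the direction of change between stages processed together can be reliable even when composition is not.

Cross-method evidence remains limited and lacks a ground truth. No standard adjustment can replace checking the particular transcripts to be imitated.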